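An intervention left in place often does less than one just begun. Take a drug that neutralizes acidic compartments in infected cells. Added midway through viral replication, it can slash the yield, yet present throughout, it can leave the yield normal. Possibly the cells compensate, or possibly the sudden change itself does the harm.

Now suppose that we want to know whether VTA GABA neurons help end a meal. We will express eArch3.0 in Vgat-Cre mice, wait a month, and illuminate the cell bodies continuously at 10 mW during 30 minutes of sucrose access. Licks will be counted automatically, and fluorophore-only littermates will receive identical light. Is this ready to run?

Notice that our light, like that drug, is present throughout, giving its effect time to wear off. Total licks are our final yield. If firing recovers long before the mouse is full, we could count normal licks and wrongly deny these cells any role.

The analogy supplies no mechanism and can't pick an opsin. It is simply an unexplained observation, on which labs differ, that eArch3.0 inhibition here can fade inside a minute, while eNpHR3.0 can last 30 minutes at this power. Large photocurrents elsewhere are no guarantee. So substitute eNpHR3.0, and first record a whole session with optrodes. Compare lit with unlit drinking, over seconds initially and minutes thereafter, and confirm that suppression keeps its depth to the end.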